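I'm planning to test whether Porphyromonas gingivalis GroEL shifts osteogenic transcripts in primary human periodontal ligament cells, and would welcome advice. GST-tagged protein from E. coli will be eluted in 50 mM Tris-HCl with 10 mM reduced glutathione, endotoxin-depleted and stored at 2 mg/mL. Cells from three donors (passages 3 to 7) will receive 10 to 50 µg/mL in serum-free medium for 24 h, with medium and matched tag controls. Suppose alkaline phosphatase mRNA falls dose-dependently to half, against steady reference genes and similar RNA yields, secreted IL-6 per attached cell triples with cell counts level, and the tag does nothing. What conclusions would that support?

The first alternative I'd consider is toxicity, since injured cells in serum-free medium can lose differentiation transcripts and release inflammatory mediators. To explain a halving of alkaline phosphatase mRNA and a tripling of IL-6, though, the injury would have to be substantial, and you would expect fewer attached cells, lower RNA yields or disturbed reference genes. You see none of those. Level counts also mean that the IL-6 increase isn't produced by dividing by fewer cells. A little cell death could go unnoticed, but it is an unlikely explanation for effects of this size.

The other question is what accompanies the protein. Your top dose is a 40-fold dilution of stock, giving about 1.25 mM Tris and 0.25 mM glutathione. That is modest, and a tag control matched for buffer shows that neither these nor GST drives the response. Endotoxin depletion and the inactive tag preparation also weigh against bacterial carryover. The fusion could retain more endotoxin than GST alone, so report the final level for both, but nothing here suggests that enough remains to account for the result.

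Those findings would support the conclusion that recombinant P. gingivalis GroEL lowers alkaline phosphatase mRNA dose-dependently, to about half, and raises IL-6 secretion about threefold in these periodontal ligament cells over 24 hours, without evident cell loss or an effect of the tag. That is an inflammatory response accompanied by suppression of an early osteogenic marker, and your design is suitable for showing it. Claiming impaired osteogenic differentiation would take further markers, enzyme activity and a longer mineralisation assay, while claiming that IL-6 causes the fall would take a blocking experiment.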